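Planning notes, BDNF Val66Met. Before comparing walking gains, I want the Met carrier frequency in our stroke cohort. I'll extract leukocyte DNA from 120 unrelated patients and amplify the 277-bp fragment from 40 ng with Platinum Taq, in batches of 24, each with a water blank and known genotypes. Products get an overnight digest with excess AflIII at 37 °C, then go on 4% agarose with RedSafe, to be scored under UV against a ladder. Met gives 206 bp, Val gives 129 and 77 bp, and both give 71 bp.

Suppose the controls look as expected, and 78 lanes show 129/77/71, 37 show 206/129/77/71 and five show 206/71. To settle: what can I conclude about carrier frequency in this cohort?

Let's follow the two alleles from the blood to the count. Leukocytes carry the inherited genotype, and extraction loses both alleles equally. Our 40 ng holds roughly 12,000 copies of the locus, so neither will drop out by chance. A weak PCR batch gives fainter products of the same genotype, and clean blanks argue against carried-over amplicon.

At the digest, could some Val product be left behind and pass for Met in a poor run? We have a check in every lane, because releasing the shared 71-bp piece requires cutting at a second site. A failing digest should leave 277-bp product and other partial fragments, which the reported patterns lack. With excess enzyme overnight and correct controls in each batch, false carriers should be rare. Some Val strands will pair with Met strands late in PCR and resist cutting at the variant site, but that only brightens the 206-bp band in people who are already heterozygous.

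On the gel, small fragments bind less dye, and 77 and 71 may run close together. Could we misread them? Our calls really rest on 206 versus 129, which are easily separated on 4% agarose, and carrier status needs only the 206 band. We would need six net miscalls to move the estimate by five percentage points, which is implausible with these patterns and controls.

Now we count 78 Val/Val, 37 Val/Met and five Met/Met. The Met allele frequency is 47/240, or 19.6%, for which Hardy–Weinberg proportions predict about 77.6, 37.8 and 4.6. That close fit gives no hint of lost or invented heterozygotes.

We can conclude that 42 of 120 patients, or 35%, are Met carriers, with a 95% interval of roughly 27–44% for the patient population they represent. We can go ahead and compare walking gains in 42 carriers and 78 non-carriers.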